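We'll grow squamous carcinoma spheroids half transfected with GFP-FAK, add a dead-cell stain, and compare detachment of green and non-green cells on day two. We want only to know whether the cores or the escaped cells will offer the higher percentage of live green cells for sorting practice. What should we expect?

Dying cells might pass for escapers, but your stain identifies them. You are also comparing groups that can influence each other, and a responding reference can hide or reverse a treatment's effect. With FAK, non-green cells do most of the escaping, possibly prompted by their neighbours, so FAK can seem to restrain detachment although transfection promotes it.

That error requires treating non-green cells as evidence of what happens without FAK. You are asking only where green cells end up in these spheroids, and any neighbour effect is part of what you'll harvest.

Expect the cores to be richer, though the evidence is too qualitative to give a figure. Make the internal comparison as planned, and collect whichever fraction has the higher live green percentage.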